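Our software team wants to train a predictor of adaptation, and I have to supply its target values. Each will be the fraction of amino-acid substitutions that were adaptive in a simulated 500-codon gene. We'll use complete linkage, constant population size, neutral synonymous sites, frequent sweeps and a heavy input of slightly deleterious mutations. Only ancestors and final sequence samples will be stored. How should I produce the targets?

Your sequences will arise through sweeps that fix deleterious passengers alongside beneficial mutations. In these simulations, estimating from variants at 15–75% derived frequency labels the passengers adaptive, so your predictor would learn inflated fractions.

Instead, tally all unfixed amino-acid variants (PA) and synonymous variants (PS) at 15% or higher. With kA amino-acid and kS synonymous substitutions, the McDonald–Kreitman fraction is [kA − kS × PA/(PS + 1)]/kA. These values are less biased, if not always unbiased. Describe them to the team as estimates, and train on the wider-window values.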